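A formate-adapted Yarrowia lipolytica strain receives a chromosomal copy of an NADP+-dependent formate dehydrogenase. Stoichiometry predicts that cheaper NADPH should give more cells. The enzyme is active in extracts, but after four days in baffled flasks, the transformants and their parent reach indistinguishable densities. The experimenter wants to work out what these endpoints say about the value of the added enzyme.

Most people would divide engineered biomass by parental biomass and read a ratio of one as no benefit. But formate inhibits complex IV, generating reactive oxygen species (ROS), and extra NADPH may aggravate the damage.

Let parental biomass be P, the enzyme's benefit factor B, and the fraction remaining after its added damage D. Engineered biomass is PBD, so the ratio measures only BD. A doubling and a halving would look like nothing.

Now give both strains an antioxidant that provides general relief G and changes D to D′. Their biomasses become PG and PGBD′. Therefore:

I = (treated engineered / treated parent) / (untreated engineered / untreated parent) = D′/D.

General relief cancels. A concealed benefit requires both I > 1 and BD′ > 1, meaning that the treated transformant outgrows the treated parent.

Obtain these four values using 10 mg/L butylated hydroxytoluene, solvent-matched controls and at least three clones. For independent groups, the standard error of ln I is √Σ(s²/n), where s² is each group's variance in log biomass and n its clone count.

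Evidence is limited and differs among laboratories, so verify that your construct raises ROS and that treatment lowers it.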